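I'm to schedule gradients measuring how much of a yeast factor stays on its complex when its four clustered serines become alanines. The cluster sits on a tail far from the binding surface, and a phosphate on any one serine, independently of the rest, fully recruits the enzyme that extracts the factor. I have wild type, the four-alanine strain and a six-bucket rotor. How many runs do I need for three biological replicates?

Variation between spins is the obvious concern, but six buckets let both strains travel together.

The count depends on whether one all-out mutant is enough, because a sweeping change can hide the effect of a modest one. Infected mice can fare worse after losing one T cell subset than after losing two. Likewise, a partial serine mutant can stick while the full mutant escapes, probably through poorer binding. If that applied, I'd need more strains and more runs.

But it requires a subset that blocks release, and these sites are truly redundant. Every partial mutant would keep a serine sufficient for extraction, and the tail is well clear of the interface. Only changing all four removes the signal.

So I'll book one run, with three independent cultures of each strain, and compare the bound fractions of wild type and the full mutant.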